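Until enough time has passed, a slow response and an absent one give the same reading.

Bacteriologists separate two types of a cattle bacterium by whether cultures release hydrogen sulfide, which blackens a test strip. Sluggish producers leave the strip white at the customary three days and are assigned to the wrong type, although most blacken it by day five.

Enzymologists call an inhibitor reversible if dilution restores activity. Some inhibitors pass this test after an hour with the enzyme but fail it after twelve, probably because the permanent bond forms long after binding. In both fields, a deadline suited to quick cases mislabels slow ones.

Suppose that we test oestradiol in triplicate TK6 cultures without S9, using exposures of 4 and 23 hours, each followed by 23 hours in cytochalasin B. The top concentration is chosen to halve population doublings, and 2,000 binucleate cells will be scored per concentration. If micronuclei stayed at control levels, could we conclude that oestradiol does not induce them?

The treatment holds the cells back, yet the timetable assumes normal speed, which invites confusion between "not yet" and "never". The 23-hour exposure corresponds to the three-day strip and the one-hour incubation, and a negative verdict would understate what oestradiol can do. Micronuclei require division, and delayed cells probably need more time to divide in the compound's presence, though this is unproven.

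We could conclude only that those two schedules were negative. A one-day exposure can miss oestradiol's effect despite adequate cytotoxicity, and recovery does not make up the difference. Add a 48-hour exposure, with closely spaced concentrations up to about 75 µM and its own controls. Wash, add cytochalasin B at 4.5 µg/mL, and harvest at 71 hours. Report a negative without metabolic activation only if all three arms are valid and negative.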